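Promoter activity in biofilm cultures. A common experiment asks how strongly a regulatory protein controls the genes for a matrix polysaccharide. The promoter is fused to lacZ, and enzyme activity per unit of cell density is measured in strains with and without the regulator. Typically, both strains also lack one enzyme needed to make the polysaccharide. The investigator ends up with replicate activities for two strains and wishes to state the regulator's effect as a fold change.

Data of this kind arise because matrix clogs pipettes and disturbs optical density, so investigators remove it genetically. The resulting ratio applies to matrix producers only if the two mutations do not interact. When they do, an almost inactive regulator can look like a twofold repressor.

The effect size should therefore come from a wild type and regulator mutant with intact matrix genes and the same single-copy reporter, grown under the conditions that produce the phenotype. Harvest biofilm and liquid together, disperse them, and measure the density of the assayed suspension, checking total protein if clumps persist. Calculate:

Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Report the mutant-to-wild-type ratio, its confidence interval and the absolute difference. Assay the matrix-deficient pair alongside as a separate test of genetic interaction, using two-way ANOVA on log activity. Only close agreement, with a narrow interval, validates that background.

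Support for this caution is limited to one regulator and promoter, and measurement error in sticky cultures is not fully excluded. Each new system needs its own comparison.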